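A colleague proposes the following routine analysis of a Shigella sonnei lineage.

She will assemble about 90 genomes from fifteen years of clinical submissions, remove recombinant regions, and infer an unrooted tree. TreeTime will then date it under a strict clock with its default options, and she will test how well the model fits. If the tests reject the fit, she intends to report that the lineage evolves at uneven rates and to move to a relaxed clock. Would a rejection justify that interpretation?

A rejection would not be enough. With an unrooted tree and default options, TreeTime picks the root by root-to-tip regression, so the tests judge that choice along with the clock.

Even when the clock is perfectly strict, in simulated populations of constant size, TreeTime fails diagnostics roughly 20-40% of the time if it must find the root. The excess comes from misplacing it. The true root brings failures down to about the level of other tools, and the true rate does not. The frequency for real Shigella data may differ, but she needs to exclude this explanation before reporting rate variation.

I recommend these changes.

1. Make the primary analysis a strict-clock fit in BactDating, treedater or LSD, with the package finding its own root. In the same simulated conditions, they fail about 5% of the time or less. Adopt the package whole, since its root search, dating algorithm and implementation all differ from TreeTime's.

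2. Apply both posterior predictive and residual checks, available in DiagnoDating, to every fit. Use posterior or pseudo-posterior trees for residuals, as point estimates can be rejected falsely.

3. Before interpreting a TreeTime rejection, repeat that run with the root fixed from step 1 or from an outgroup. Use `--keep-root` and leave the other settings alone, so that any difference reflects rooting.

4. Compare the two root positions, the diagnostics and the dates she plans to quote. Failed diagnostics do not measure date error, and the dates might hardly change.

5. If only the regression-rooted run fails, rooting is the likely problem, and the rejection is poor evidence of uneven rates. Should she want to stay with TreeTime, the alternative root is the first thing to try.

6. If both runs fail, the root may still be wrong, but she should also examine the clock model, leftover recombination, population structure and the strength of the temporal signal.

I would approve the plan with these changes, and consider a relaxed clock only if she reaches step 6.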